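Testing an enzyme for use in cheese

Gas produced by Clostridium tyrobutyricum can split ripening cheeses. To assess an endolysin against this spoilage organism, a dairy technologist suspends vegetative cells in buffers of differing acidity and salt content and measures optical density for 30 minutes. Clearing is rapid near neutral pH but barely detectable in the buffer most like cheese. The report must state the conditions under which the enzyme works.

Declaring the enzyme inactive in the cheese-like buffer could eliminate a useful candidate. Unfavorable conditions can postpone lysis beyond the first hour, after which clearing may be rapid. Half an hour of data cannot distinguish this from failure.

Repeat the series at one enzyme dose for three hours or more, extending any incomplete trace. This duration has little testing behind it, so confirm that the slowest condition reaches a plateau. Begin near an optical density of 0.6, take readings each minute and shake briefly at five-minute intervals. Every buffer requires its own untreated cells, whose decay is used to correct the data.

Fit each finished curve with OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)], in which A1 and A2 are the initial and final levels, t0 is the halfway time and τ is the width. Plot lag (t0 − 2τ) and maximal rate ((A1 − A2)/(4τ)) separately against pH and salt. Where clearing begins at once, take the steepest slope and leave the lag unresolved.

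Before excluding any condition, review its raw trace and compare survivors with untreated cells at about one and three hours.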